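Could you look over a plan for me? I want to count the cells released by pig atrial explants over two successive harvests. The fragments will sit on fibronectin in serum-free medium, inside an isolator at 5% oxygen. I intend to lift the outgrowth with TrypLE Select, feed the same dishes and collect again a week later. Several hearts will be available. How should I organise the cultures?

Watch your second count. Human atrial explants cultured this way yield normally once, then very little, even though cells can still be emerging. Fresh fibronectin gives them a robust second harvest. Pig tissue may behave differently, so start as planned, but don't assume a poor repeat yield means spent tissue.

If yields drop, divide the next specimen equally among replicate dishes. After the first collection, give half 10 µg/mL fibronectin in saline for 30 minutes, then complete medium. Just refeed the others. Harvest all after the same interval, and adopt recoating if it gives more viable cells.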